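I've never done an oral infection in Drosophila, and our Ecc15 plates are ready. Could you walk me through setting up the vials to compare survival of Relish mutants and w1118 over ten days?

The usual method is to starve the flies briefly, then feed them concentrated Ecc15 in sucrose on filter paper.

1. Collect mated females aged 3 to 7 days, 20 per vial, with three infected and three control vials per genotype. Allow a day's recovery from CO₂.
2. Grow a colony overnight in LB, shaking at 29 to 30 °C. Allow about 200 ml, because you'll concentrate it heavily.
3. Spin at about 3,500 g for 15 minutes and resuspend to an OD600 of 200, measured on a dilution.
4. Starve the flies in empty vials for two hours at 29 °C.
5. Mix the bacteria 1:1 with 5% sucrose. For controls, replace the bacteria with LB.
6. Cover the food in each fresh vial completely with a filter disc, add about 150 µl, and let it soak in so flies don't stick.
7. Add the flies and keep them at 29 °C. After 24 hours, move them to normal food, then flip every two days without live yeast.
8. Count deaths daily, censoring escapees.

Repeat on three separate days and compare Kaplan-Meier curves with a log-rank test stratified by repeat.

Most w1118 should survive. Relish mutants should fare worse, though oral killing can be modest. Blue food dye in a spare vial of each genotype confirms that both are feeding.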